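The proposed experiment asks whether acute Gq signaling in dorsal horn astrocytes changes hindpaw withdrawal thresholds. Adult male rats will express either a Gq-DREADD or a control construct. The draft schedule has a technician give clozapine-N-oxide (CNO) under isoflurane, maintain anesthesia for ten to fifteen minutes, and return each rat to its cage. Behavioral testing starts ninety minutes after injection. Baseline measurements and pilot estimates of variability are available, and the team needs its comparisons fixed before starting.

The essential amendment is to dose rats awake. Touch and movement during the first minutes of astrocyte activation appear to make nociceptive synapses strengthen, while activation without that input weakens them. The draft schedule could therefore abolish hypersensitivity, however alert the rats are at testing. Giving controls identical anesthesia would not bring it back.

1. Randomize rats of each vector to awake or anesthetized dosing, sizing the four groups from pilot variability. The awake groups provide the primary test and the positive control.
2. Habituate all rats and give 3 mg/kg CNO intraperitoneally. Release awake rats immediately. Dose anesthetized rats through a preimplanted cannula to minimize touch, and implant the other groups similarly.
3. Standardize handling and record activity for at least 15 minutes.
4. Measure mechanical thresholds blind at about 1.5, 4.5, 24 and 48 hours.
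5. Calculate each rat's change from baseline. Within each condition, compute D = mean DREADD change − mean control change. Report D(awake) − D(anesthetized) with its confidence interval.
6. Expect a negative D after awake dosing, fading by about 48 hours. Expect D near zero throughout after anesthetized dosing, since synaptic depression does not establish analgesia.
7. Before interpreting a null, verify receptor expression and hypersensitivity in awake-dosed rats. In separate animals, stain for c-Fos at 90 minutes. Anesthetized dosing should label more Pax2-positive inhibitory neurons and fewer presumed excitatory neurons.
8. If anesthetized recordings follow, compare CNO alone with CNO plus sciatic stimulation at 50 Hz, using 0.1 ms pulses for five minutes at an intensity recruiting only Aβ fibers. Expect depression and potentiation, respectively, and confirm that stimulation alone does nothing.

The behavioral comparison cannot separate anesthetic action from lost input, which step 8 addresses. Brief or light anesthesia and intrathecal delivery remain untested risks. The depression may not occur in females, and conclusions will not be extended to chronic pain or other activation methods.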